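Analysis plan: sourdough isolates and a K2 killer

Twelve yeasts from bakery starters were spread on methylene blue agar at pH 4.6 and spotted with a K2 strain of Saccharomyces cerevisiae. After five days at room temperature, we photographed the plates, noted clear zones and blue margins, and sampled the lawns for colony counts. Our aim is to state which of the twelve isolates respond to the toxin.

No isolate will be declared unresponsive from these data. A lawn can remain uncleared, unstained and fully viable, yet later develop a raised white halo of elongated cells. A negative will require three further checks.

First, incubation will continue until a known halo-forming pair shows its ring. Without that pair, we will inspect on alternate days for two weeks, although this schedule is unvalidated.

Second, we will count cells in a chamber, applying one shape rule throughout, and calculate the elongated-to-normal ratio beside the killer, beside the control and in distant lawn. About ten independent replicates will be compared, with Welch's t-test for unequal variances.

Third, the control will be our K2 strain cured on rich medium with about 5 µM cycloheximide, verified to lack satellite double-stranded RNA and killing activity. Nutrition and temperature also alter shape, so only halos absent around this control will be attributed to the toxin.

Inhibition, death and morphology will be reported separately. Few pairings have been examined this way, and ours may form no halos.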